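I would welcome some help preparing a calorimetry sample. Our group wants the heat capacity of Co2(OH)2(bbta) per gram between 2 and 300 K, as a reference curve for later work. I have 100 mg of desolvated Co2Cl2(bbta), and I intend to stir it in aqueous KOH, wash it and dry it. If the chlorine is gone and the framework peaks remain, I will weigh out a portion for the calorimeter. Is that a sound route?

I would change the base. KOH exchange of this framework can leave significant Co(OH)2, which would add to both your sample mass and your heat capacity. A contaminated powder passes both of your tests, because the framework still forms. The support for this is limited powder diffraction work, and laboratories get differing results, so inspect your own batch.

Soak the solid in 100 mL of 1 M aqueous ammonia for 24 hours at room temperature, three times in all, filtering and using fresh solution each time. This largely avoids the impurity. Follow with three days in water, changed daily, until pH paper shows that the liquid is no longer basic. Filter, rinse with methanol, dry under vacuum at 160 °C for 12 hours, and store under nitrogen.

Run a chlorine analysis and a powder pattern, preferably at a synchrotron for a reference sample, since laboratory instruments may miss small amounts of Co(OH)2. Expect under 0.01% chlorine and little or no Co(OH)2, and load the calorimeter from the batch that meets both conditions.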